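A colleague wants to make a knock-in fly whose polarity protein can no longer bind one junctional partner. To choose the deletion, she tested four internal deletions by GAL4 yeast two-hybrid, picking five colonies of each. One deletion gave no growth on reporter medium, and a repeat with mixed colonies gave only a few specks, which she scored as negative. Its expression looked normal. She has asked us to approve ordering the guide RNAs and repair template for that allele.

The order should wait, because the deletion has not been shown to lose binding. If it still binds, a healthy fly would wrongly suggest that the interaction is dispensable.

Proteins that truly interact may activate the reporters in only 5–20% of co-transformants. The probability of picking no responder is (1 − p)^n, where p is that fraction and n is the number picked. Five colonies would thus miss the interaction between a third and three quarters of the time. The mixed repeat does not settle the matter, since a pool may contain no responder, and one with few responders may produce mere specks. Normal expression cannot rule this out.

She should first establish the responding fraction for the undeleted protein. It is unknown how many pairs respond so sparsely, and this checks hers directly. The minimum sample for a 95% chance of one responder is ln(0.05)/ln(1 − p). Although 50–100 colonies per pair is the general range, a negative that justifies a fly line deserves 100.

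For parent and deletions alike, she should pick separate colonies from plates lacking leucine and tryptophan. Each gets one light patch on that medium and another on a gridded X-α-Gal plate additionally lacking adenine and histidine. Both empty-vector combinations need the same number of patches and the same handling. After three to five days, she should score all plates in one sitting, recording blue, growing patches as a share of viable ones.

She should then run Fisher's exact test against the controls, enlarge borderline samples, and repeat from an independent transformation. A recurring excess means the deletion still interacts, however many patches fail, and it is unsuitable for this allele. A smaller fraction than the parent's does not measure a loss of affinity.

A count of 0/100 would support "not detected", with a 95% ceiling of about 3%. We would approve the order once a pull-down of bacterially expressed proteins agrees. Any rare positives should be checked in that assay too.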